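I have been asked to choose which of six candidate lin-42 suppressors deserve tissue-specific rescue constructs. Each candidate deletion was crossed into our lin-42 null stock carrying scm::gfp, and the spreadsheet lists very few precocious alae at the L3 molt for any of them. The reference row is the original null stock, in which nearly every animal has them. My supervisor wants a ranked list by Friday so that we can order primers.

Before ranking anything, I need to ask what separates those rows from the reference. Each gained a deletion, but each also gained scm::gfp. That multicopy array alone can take a lin-42 null from nearly always making early alae to hardly ever doing so. All six deletions could be doing nothing.

Scoring the marked null alone will show whether this applies to our allele, which matters because the effect is established for only one. If that control is already near zero, though, I have no room to detect further suppression. Moving to mlt-10::gfp would bring similar trouble. The elt-5 mCherry reporter seems harmless, but I can see alae by DIC without any marker.

So I will cross out the array and grow each double mutant beside the unmarked null, well fed and uncrowded. At a verified L3 molt, I will classify alae as absent, partial or complete and run Fisher's exact test on both any alae and complete alae. Twenty animals each should expose strong suppressors. Ranking intermediate ones needs nearer 100. The primers can wait until a candidate suppresses without the reporter.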